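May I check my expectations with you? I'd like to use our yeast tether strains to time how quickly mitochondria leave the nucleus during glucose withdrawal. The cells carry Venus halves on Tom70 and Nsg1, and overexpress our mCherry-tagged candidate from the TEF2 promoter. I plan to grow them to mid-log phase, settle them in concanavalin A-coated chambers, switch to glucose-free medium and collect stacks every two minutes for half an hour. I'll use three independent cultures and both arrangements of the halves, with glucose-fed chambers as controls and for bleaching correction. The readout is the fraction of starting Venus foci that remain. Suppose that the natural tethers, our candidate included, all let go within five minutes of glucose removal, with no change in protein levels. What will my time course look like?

Split Venus lights up when its two halves meet and fold into a single barrel, after which the chromophore matures. Once folded, that barrel is essentially irreversible on the timescale of your experiment. With one half anchored in the mitochondrial outer membrane through Tom70 and the other in the nuclear envelope through Nsg1, each fluorescent molecule is therefore also a physical link between the organelles.

Would those links matter here? Every focus you count at time zero contains many of them, formed while the cells were growing. When the natural tethers let go, the Venus bridges will still be there, and with protein levels unchanged, degradation isn't clearing them. They will probably keep those patches of mitochondrion attached. Even if a mitochondrion pulled away, the assembled Venus could remain fluorescent on membrane left behind. The mCherry tag is much less of a worry, since it is monomeric and has no partner on the opposite membrane.

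So I'd expect a nearly flat time course, with most starting foci still present at 30 minutes, much like the fed controls, and no drop marking the release at five minutes. The foci may dim because glucose withdrawal acidifies the cytosol and Venus is pH-sensitive. That could push faint ones below your threshold, but it wouldn't represent separation, and the fed chambers wouldn't correct for it. Swapping the halves won't help either, because both arrangements lock together.

To time the departure, I'd use strains without the Venus halves, label the nuclear envelope and mitochondria with separate, relatively pH-tolerant fluorescent proteins, and follow their apposition and distance. Take stacks every 20 to 30 seconds at first, since two-minute intervals give only two points within the release. Include a strain with native candidate expression too, as overexpression could alter the timing.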